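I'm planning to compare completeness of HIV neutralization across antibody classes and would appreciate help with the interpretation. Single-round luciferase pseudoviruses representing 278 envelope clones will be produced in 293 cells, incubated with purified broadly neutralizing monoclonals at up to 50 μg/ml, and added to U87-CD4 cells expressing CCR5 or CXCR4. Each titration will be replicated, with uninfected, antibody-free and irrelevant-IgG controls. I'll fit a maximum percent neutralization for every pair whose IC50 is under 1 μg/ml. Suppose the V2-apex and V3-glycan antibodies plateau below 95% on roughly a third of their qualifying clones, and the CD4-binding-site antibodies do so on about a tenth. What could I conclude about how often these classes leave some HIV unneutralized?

The first thing I'd consider is whether a shallow curve could pass for a plateau. Your IC50 cutoff puts the top dose at least 50-fold above the midpoint, which gives about 98% neutralization with a Hill slope of 1, but only about 88% with a slope of 0.5. That could misclassify shallow curves near the cutoff, although it matters much less for potent pairs. If the last few concentrations give a flat response, it won't explain a gap of a third versus a tenth.

The second is the producer cell. V2-apex and V3-glycan antibodies depend on particular glycans, and variable glycan occupancy and processing can leave some virions resistant even within a single clone. Production in 293 cells could therefore shift individual plateaus. To erase the class difference, however, virus from primary T cells would have to be largely free of the relevant heterogeneity. That is unlikely, because much of it arises from Env's own crowded glycan shield and conformational flexibility. Testing a subset grown in primary cells would show how well the exact frequencies transfer.

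You could conclude that incomplete neutralization occurs in all three classes and, among potently neutralized clones in this assay, is roughly three times as common for V2-apex and V3-glycan antibodies as for CD4-binding-site antibodies. The third and the tenth are the shares of qualifying clones that retain more than 5% infectivity at saturation. Report breadth and plateau heights alongside them, since resistant clones are excluded and each antibody qualifies on a different set. The ranking is likely to reflect a real property of these antibodies and their epitopes, though the percentages aren't estimates of failure rates in people.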